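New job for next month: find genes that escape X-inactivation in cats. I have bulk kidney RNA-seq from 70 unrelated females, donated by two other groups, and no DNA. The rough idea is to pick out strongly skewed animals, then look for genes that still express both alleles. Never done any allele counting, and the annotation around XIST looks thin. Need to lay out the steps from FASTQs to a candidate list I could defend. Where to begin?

Begin by finding out how many cats are strongly skewed, since that decides whether the plan works. You don't need good XIST annotation for this.

1. Run FastQC and align to F.catus_Fca126_mat1.0 with two-pass STAR. Mark duplicates.
2. Call SNPs with GATK's RNA-seq workflow, removing repeats, splice junction sites and likely RNA editing. Check for repeated animals and mislabelled males.
3. Realign with WASP filtering to limit reference bias, then run ASEReadCounter. Keep one SNP per gene with at least 20 reads, including three per allele.
4. Estimate each cat's skew with a folded beta-binomial, excluding the pseudoautosomal region. Keep those at 80:20 or beyond, expecting only a handful. Inspect females with very few X heterozygotes, as they may be completely skewed.
5. Run the identical pipeline on each cat's two autosomes closest in size to the X. Expect folded estimates of 0.50 to 0.60, confirm that baseline across your 70, and drop cats where either reaches 0.60. Genome-wide imbalance, possibly from mixed samples, can mimic skew and make silenced genes look like escapees.
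6. Test whether each gene is more balanced than that cat's overall skew, at 5% FDR. At 80:20, even silenced genes show both alleles.
7. Require support from at least two cats, ideally from both sources, and inspect candidates in IGV. Pseudoautosomal genes are your positive controls, while KDM6A and DDX3X are plausible hits.

Report genes without usable SNPs as untested, because RNA alone can't separate complete silencing from homozygosity.

If too few cats qualify, model each gene's imbalance against skew across all cats with balanced autosomes. Silenced genes track the skew, while escapees stay flatter.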